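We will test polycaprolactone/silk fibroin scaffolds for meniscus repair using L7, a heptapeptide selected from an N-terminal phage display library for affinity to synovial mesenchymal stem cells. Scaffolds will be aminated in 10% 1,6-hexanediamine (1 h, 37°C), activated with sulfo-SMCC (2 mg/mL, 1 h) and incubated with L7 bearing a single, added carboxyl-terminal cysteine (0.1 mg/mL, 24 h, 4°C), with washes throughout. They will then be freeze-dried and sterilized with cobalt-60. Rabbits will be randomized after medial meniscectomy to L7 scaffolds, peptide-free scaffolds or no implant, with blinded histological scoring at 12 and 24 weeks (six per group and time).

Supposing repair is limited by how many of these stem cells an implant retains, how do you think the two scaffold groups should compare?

Tethering could mask a peptide this short, so I would compare your attachment with how it was selected. In an N-terminal phage library, the peptide has a free amino end and is anchored through its carboxyl end. Your single C-terminal cysteine reproduces that orientation, and maleimide strongly favours thiols near neutral pH. Your linker is shorter than the phage protein, so some copies may be obscured, but cells need only a fraction of a densely coated surface to be accessible.

The coupling also relies on surface amines. Diamine treatment supplies these by cleaving polyester bonds, which your polycaprolactone has, and fibroin contributes a few of its own. The blend therefore suits the method.

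Gamma irradiation can oxidise peptides, especially in water, but you freeze-dry first. At a typical 25 kGy, I would roughly estimate damage to a few percent of the copies, far short of abolishing capture.

Given your premise, I expect the L7 scaffolds to retain more synovial stem cells and repair better than peptide-free scaffolds, with more fibrocartilage-like matrix and better histological scores at 12 weeks. That advantage should probably persist at 24 weeks.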